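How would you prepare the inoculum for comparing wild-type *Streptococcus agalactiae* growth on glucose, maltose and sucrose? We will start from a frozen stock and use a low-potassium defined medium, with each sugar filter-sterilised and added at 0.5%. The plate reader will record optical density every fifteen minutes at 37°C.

Heat damage to the sugars is no issue, since you filter them. The delicate part is moving a population into a harsher environment, where every division lets better-equipped variants increase their share. Bacteria carrying induced DNA edits can dwindle during extended culture, probably because less damaged neighbours outgrow them. If you adapted your cells overnight, the wild type could be the loser, and you could overestimate its growth.

In this organism, just one to three defined-medium overnights can enrich mutants of FabT, which represses fatty acid synthesis. Keep all preculture in Todd Hewitt, taking three separate colonies through one overnight and then to an OD600 near 0.4. Wash twice in sugar-free defined medium and inoculate at 0.05, including a no-sugar control. Fit the slope after the first one or two doublings. Selection can continue in the plate, so sequence *fabT* in bulk from the inoculum and each sugar's final cultures.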